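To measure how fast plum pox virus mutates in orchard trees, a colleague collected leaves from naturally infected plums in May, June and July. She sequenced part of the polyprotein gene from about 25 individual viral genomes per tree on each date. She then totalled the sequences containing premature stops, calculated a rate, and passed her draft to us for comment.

Totalling stop-bearing sequences is customary, but it mistakes surviving copies of a defective genome for fresh mutations. At this depth, matching stops within a tree usually share an ancestor. She should first check for editing or other hotspots, analysing such sites separately and merging their repeats only if ancestry supports it. For the rest, she should combine all three months and score each distinct stop once per tree. With N such events and T possible stop-creating substitutions across all sequences, including identical ones, the rate is 3N/T. Her original figure becomes a sensitivity analysis.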